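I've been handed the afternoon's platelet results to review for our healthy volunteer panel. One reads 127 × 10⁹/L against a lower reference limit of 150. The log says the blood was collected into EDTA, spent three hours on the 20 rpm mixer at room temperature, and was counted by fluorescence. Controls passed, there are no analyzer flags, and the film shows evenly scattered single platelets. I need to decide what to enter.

Three hours on the mixer makes me pause. In citrate or magnesium sulfate, that much rotation clumps platelets and takes roughly 30% off the count, enough to make a normal person look mildly low.

But this tube is EDTA, in which rotation barely changes the count. Nothing on the film suggests EDTA-dependent clumping either. Dividing by 0.70 would only conceal a real finding.

I'll enter 127 × 10⁹/L as measured, flag it as mildly low, and send it for the usual clinical review.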